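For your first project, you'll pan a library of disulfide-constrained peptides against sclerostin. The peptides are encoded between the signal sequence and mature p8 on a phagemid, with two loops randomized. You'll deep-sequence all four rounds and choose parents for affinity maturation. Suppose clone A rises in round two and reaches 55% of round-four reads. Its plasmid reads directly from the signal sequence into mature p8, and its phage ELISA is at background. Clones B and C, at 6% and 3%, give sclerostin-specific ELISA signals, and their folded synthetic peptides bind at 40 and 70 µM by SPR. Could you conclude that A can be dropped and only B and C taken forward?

Clone A's abundance would count in its favour if it reflected binding, but its sequence runs straight from the signal peptide into mature p8, so it encodes ordinary coat protein with no displayed peptide. Such clones avoid the burden of exporting and assembling a disulfide-containing fusion. As an illustration, a fivefold advantage per round compounds to about 600-fold over four rounds, enough to take a clone from 0.2% to roughly 55%. A negative ELISA alone could hide a weak or poorly displayed binder, but here it agrees with the sequence, and there are no loops for you to mature.

You might worry that A has crowded out better clones. At 55% of reads, however, it reduces everyone else's share only about twofold and does not itself alter their order. Even with a modest 100,000 reads, a clone at 0.1% would still appear about a hundred times. With A excluded, B and C make up roughly 13% and 7% of the remainder. Other binders may lie among the other 36% of total reads, but you need workable parents, and finding every binder is unnecessary for that.

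The next concern is whether B and C are real. Multivalent display on p8 can make feeble interactions look strong, and some peptides bind only when attached to phage. Your SPR measurements address both possibilities, because the folded peptides bind on their own, while the specific ELISA signals argue against general stickiness. Affinities of 40 and 70 µM are weak, but unsurprising for first hits from a p8 library, and improving them is the purpose of maturation. Two parents also give you an alternative if one improves poorly.

So yes, drop A and take B and C forward. You run essentially no risk of losing a sclerostin binder by discarding A, and its takeover gives you no reason to repeat the panning.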